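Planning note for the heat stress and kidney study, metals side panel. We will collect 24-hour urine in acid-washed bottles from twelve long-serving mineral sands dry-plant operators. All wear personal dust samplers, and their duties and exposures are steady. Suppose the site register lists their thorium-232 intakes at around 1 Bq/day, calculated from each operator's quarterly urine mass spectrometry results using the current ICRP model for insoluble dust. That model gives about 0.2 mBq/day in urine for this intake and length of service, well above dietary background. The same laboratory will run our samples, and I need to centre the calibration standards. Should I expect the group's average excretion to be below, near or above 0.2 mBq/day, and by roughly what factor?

Our natural worry is whether the model can be trusted for mineral sands. Thorium locked in monazite or zircon may dissolve in the lung far more slowly than a default insoluble material, and coarse dust may deposit differently from the assumed aerosol. If we were starting from an intake measured by air sampling, those differences could put real urinary excretion well below the prediction.

But we need to follow where the register's figure came from. The operators wear dust samplers, yet their listed intakes were calculated from urine. The laboratory measured excretion, the model converted that into about 1 Bq/day, and we are now running the same model forwards for the same length of service. Any error in solubility or deposition cancels on the return trip. The true intake could be very different from the register's, and 0.2 mBq/day would still be approximately what these people have been excreting.

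What remains is whether our collections will resemble the quarterly ones. Duties and exposures are steady, and after long service much of the urinary thorium comes from accumulated lung and tissue deposits, which smooth out daily variation. Heat may reduce urine volume and raise concentration, but it should have little effect on the amount in a full 24-hour collection. Diet is too small a contribution to shift the answer much. Using the same laboratory removes a likely source of analytical offset, and while stray dust can contaminate urine, we have no particular reason to expect a different contribution this time. Individuals will scatter, but averaging twelve will damp that.

For the standards we need mass units. Thorium-232 has a specific activity of about 4.1 mBq per microgram, so 0.2 mBq is roughly 50 ng, or about 35 ng/L in a daily volume of 1.5 litres.

We should expect a group average near 0.2 mBq/day, a factor of about one, and centre the standards on the equivalent of 35 ng/L in undiluted urine. We can be fairly confident of landing within twofold.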